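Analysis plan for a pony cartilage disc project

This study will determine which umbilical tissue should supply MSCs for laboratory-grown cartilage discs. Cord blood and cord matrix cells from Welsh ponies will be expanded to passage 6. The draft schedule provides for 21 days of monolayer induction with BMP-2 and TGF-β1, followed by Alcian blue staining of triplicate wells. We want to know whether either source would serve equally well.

The primary outcome will be cartilage matrix built in 3D. Monolayer colour cannot establish equivalence, because both equine sources stain blue although only cord blood cells go on to make abundant cartilage matrix.

Each 5 × 2 mm type I/III collagen sponge will receive 500,000 cells in 20 µl and rest for 1 hour at 37 °C. Induction will last 28 days at 21% oxygen in incomplete chondrogenic medium with 50 ng/ml BMP-2 and 10 ng/ml TGF-β1. Controls will lack growth factors.

Sources will be compared on safranin O staining and type II collagen protein, supported by Col2a1, Acan and Sox9 mRNA. Type I collagen and alizarin red will identify fibrous matrix and mineralization.

For monolayers, we will record stain location, expecting blue inside cord matrix cells and outside cord blood cells. Location is unproven as a selection criterion and will not enter the ranking.

Disc production will use the source whose induced sponges contain more cartilage matrix, which we expect to be cord blood.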